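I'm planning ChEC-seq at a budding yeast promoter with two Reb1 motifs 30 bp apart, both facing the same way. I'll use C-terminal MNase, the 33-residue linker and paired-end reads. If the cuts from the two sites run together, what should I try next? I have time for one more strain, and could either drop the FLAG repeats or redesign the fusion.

One of those options changes how long the attachment is while leaving its starting point fixed. A tethered enzyme's territory also depends on where the host protein ends and how freely that end moves, so trimming can achieve very little.

That is probably why Reb1 cuts essentially alike with 33 or 8 residues. Dropping FLAG would most likely spend your last strain on the same overlap. Nor is it harmless in general, since C-terminally tagged Rap1 stops cutting detectably with the short linker.

Keep all 33 residues and put MNase on the N-terminus. For Reb1 this changes one-sided cutting to symmetric cutting, giving you a second view, though not necessarily a sharper one. Confirm calcium-dependent cleavage, average each fusion's signal around strong, isolated motifs in one orientation, and use those single-site profiles to interpret your pair.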